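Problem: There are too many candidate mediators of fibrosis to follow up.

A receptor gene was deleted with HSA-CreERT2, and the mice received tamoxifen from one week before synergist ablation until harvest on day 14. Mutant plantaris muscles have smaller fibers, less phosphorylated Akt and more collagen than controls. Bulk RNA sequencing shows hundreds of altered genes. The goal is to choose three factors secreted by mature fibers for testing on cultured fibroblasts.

Likely cause: The list may not reflect a defect in mature fibers. Tamoxifen was present while satellite cell progeny were differentiating and turning on HSA, so they may also have lost the receptor. Disrupted fusion is enough to produce small fibers, weak Akt signaling and fibrosis. Stricter statistical cutoffs cannot reveal which cells started the trouble.

Remedy: Establish the source of the phenotype before ranking anything.

1. Induce a fresh cohort while the muscle is at rest, using five consecutive daily doses.
2. Allow a precautionary two weeks for clearance, or more if the receptor turns over slowly.
3. Operate, and never resume dosing. The attribution to fibers depends chiefly on this.
4. Determine knockout efficiency (e) in muscle that had no surgery. Overloaded tissue contains transcripts from infiltrating cells, progenitors and recently acquired nuclei even when Cre worked well.
5. Map receptor transcripts within fibers by in situ hybridization. Count nuclei per fiber in sham (N0) and overloaded (N1) muscle, then estimate the intact share as 1 − e × N0/N1. For example, if e is 0.9 and nuclear number rises by half, about 40% are intact. Single-section BrdU counts understate how many fibers received nuclei.
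6. On days 3–7, test sorted myogenic cells, including the differentiating fraction, for recombination. Prolong clearance if it is present and depends on tamoxifen. Do not skip this check, since progenitor deletion rests on little direct evidence and findings elsewhere are mixed.
7. Assess growth from fiber cross-sections rather than muscle mass, and mark new fibers with embryonic myosin at about day 7, before it fades. Repeat the collagen staining and sequencing.

Choosing candidates: If fibrosis persists, rank secreted factors from the new cohort and confirm that fibers express them. If it disappears, either progenitors were responsible or incoming nuclei rescued the fibers, and marked re-expression leaves both possibilities open. A Pax7-CreERT2 comparison helps to decide. Retain the original dataset, labeled as deletion in both fibers and differentiating progenitors.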